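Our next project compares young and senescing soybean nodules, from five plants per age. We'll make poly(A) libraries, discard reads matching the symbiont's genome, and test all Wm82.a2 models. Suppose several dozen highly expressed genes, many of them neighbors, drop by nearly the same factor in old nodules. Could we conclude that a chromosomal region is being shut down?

Bacterial reads are the natural suspect in nodules, but you will already have discarded them. Consider instead the inference from moving in step to being controlled together. Readouts also move in step when they are duplicate measurements of one substance, and repeated sequences often sit side by side.

Among the genes in Wm82.a2 are dozens of ribosomal DNA segments, which gather leftover plant rRNA reads. If old nodules yield libraries with less rRNA, perhaps through differing carryover, these would fall by a common factor and could be mistaken for a silenced domain.

Surviving the significance, fold-change, abundance and splice-variant filters would be no reassurance, as this block can do so and amount to as much as a third of one direction. Establish what the genes are first. Overlay their coordinates on barrnap predictions, and compare their sequences with nuclear and organellar rRNAs at about 90% identity over 100 bases. Report matches as a separate count, redo normalization and testing without any rDNA models, and pursue regional silencing only if a cluster remains.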